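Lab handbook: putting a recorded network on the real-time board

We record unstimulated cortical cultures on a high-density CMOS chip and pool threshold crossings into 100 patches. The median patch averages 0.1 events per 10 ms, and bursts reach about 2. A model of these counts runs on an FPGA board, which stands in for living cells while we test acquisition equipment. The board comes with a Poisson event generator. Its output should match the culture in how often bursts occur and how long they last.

1. **Give the rate a ceiling.** Compute the patch mean as λ = λmax/(1 + exp(−H))^γ, with λmax and γ fitted. H is bias plus filtered input spikes less adaptation. Saturation permits a stable active state, which exponential models generally lack.

2. **Fit negative-binomial counts.** Hold the shape r at five times the median patch mean, here 0.5. Variance is λ + λ²/r, so it reaches twice the mean around the transition into a burst.

3. **Swap self-history terms for adaptation.** Keep about five traces obeying c ← c(1 − dt/τ) + S·dt/τ, for count S and time step dt. Share the fitted gains and time constants τ among patches. The traces produce recovery after each burst.

4. **Test the model unassisted on a workstation.** Compare burst length, size, spacing and patch activation order with the chip data. One-step predictions can hide a complete inability to burst.

5. **Add a gamma stage to the board.** This step matters most. On every tick, draw a separate g from Gamma(shape 0.5, scale 2) for each patch, and pass gλ to the Poisson generator. At λ = 2, the correct distribution is zero about 45% of the time, against about 14% for the stock generator. Runs of zeros seem to knock the network out of its active state, while high counts cannot push it beyond the ceiling. Omit the stage and you should expect frequent, overlong bursts, despite adaptation.

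6. **Do not refit under Poisson just to suit the hardware.** That changes the couplings, apparently removing the active state, so bursts are likely to become very scarce.

7. **Log burst statistics with the gamma stage on and off.** Only the direction of these effects has support, and from just one preparation. Expect a smaller difference if adaptation alone stops your bursts. Behaviour under stimulation is untested.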